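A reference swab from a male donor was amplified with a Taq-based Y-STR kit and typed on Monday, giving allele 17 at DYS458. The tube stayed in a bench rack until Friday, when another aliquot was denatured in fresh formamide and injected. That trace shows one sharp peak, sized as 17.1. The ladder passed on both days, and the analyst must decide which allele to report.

Report 17, and in future freeze product at −20°C straight after cycling. PCR leaves the allele A-tailed, at length N, but also leaves working Taq, magnesium and nucleotides. A second untemplated addition moves molecules from N to N+1, so peak heights give the share moved: H(N+1)/[H(N) + H(N+1)]. As this approaches one, only a sharp false microvariant remains, which denaturation cannot reverse. Refrigeration merely slows the process, and extra Taq accelerates it. Kits differ, so confirm by reamplifying and comparing fresh, frozen and bench-stored portions. Only the last should shift.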